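A vaccine researcher who finds no challenge virus in a monkey's tissues would naturally assume that infection never took hold. Yet when those tissues are collected months after exposure, immune memory specific to that virus can suggest otherwise: it probably got in and was later suppressed. More generally, a quiet final sample says little about how eventful the beginning was.

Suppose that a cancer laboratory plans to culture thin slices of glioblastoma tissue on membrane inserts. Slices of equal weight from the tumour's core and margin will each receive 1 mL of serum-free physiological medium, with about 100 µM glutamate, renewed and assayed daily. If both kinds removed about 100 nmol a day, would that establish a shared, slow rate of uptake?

Each assay would follow a long gap, during which a burst of activity could begin and end. The feed is the exposure, and day-old medium is the belated tissue test, although the resemblance is only one of timing. Since 100 nmol is everything in the well, two fast and quite different rates could pass for one slow one.

Patient-derived glioblastoma monolayers can drain such medium of glutamate in around three hours, then spend 21 with hardly any, so their daily consumption simply mirrors supply. Laboratories report mixed results, and slices may behave differently, so this needs a direct check. Withdraw small samples at 0, 0.5, 1, 2, 3, 6 and 24 hours, correct against tissue-free wells, and compare core with margin using only the early linear decline.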